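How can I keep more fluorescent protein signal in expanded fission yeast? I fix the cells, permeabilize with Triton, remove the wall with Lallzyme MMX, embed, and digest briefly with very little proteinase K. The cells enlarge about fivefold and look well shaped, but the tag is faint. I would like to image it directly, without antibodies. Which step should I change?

The usual fix is adding PMSF to block Lallzyme's contaminating protease, but that can leave cells unexpanded or misshapen. With so little proteinase K, the contaminant apparently does some of the necessary homogenization. Leave it active, and use proteinase K at 3 U/ml measured activity for 30 minutes at 37°C.

To gain signal, skip Triton before wall digestion, since it may expose the tag to the protease. Also polymerize with 0.05% fresh glutathione to scavenge radicals. The inhibitor evidence comes from one laboratory, so confirm that your cells and nuclei still enlarge fivefold.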